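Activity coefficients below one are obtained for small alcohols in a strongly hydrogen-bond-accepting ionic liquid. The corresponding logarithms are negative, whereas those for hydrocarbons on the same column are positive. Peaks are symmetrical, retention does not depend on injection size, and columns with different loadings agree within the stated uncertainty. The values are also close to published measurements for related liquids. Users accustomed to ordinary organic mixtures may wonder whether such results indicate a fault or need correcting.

These results are normal and need no correction. An activity coefficient below one means that the alcohol is more favourably solvated in the ionic liquid than in its own pure liquid, as expected when the anion accepts hydrogen bonds strongly. The logarithm of any number below one is negative. Hydrocarbons have no comparable interaction, so their coefficients exceed one and their logarithms are positive.

Symmetrical peaks and retention independent of injection size support infinite dilution, while agreement between loadings shows that interfacial adsorption is insignificant. The published values for related liquids give further support.

Report the values as measured, with their temperature, uncertainty and the liquid's water content, stating that the reference state is the pure liquid solute.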